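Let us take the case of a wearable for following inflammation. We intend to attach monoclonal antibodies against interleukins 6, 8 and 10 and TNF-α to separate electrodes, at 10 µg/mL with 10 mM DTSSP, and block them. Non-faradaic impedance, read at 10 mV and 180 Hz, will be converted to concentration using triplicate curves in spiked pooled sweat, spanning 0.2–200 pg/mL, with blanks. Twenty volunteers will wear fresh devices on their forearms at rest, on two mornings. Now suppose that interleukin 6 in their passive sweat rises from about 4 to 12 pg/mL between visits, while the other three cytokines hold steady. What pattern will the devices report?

Your electrodes respond to changes at the liquid interface, so specificity depends on the coating and on how well the standards match the sample.

DTSSP anchors the antibodies but also modifies lysines, which can cost some binding activity, and its leftover esters could capture sweat proteins. Those esters hydrolyse in water, and blocking consumes or covers the remaining sites. The blocker adds its own impedance, but that and any lost antibody activity are already built into curves from identically prepared electrodes. Fresh devices prevent carryover between mornings.

The more serious possibility is that other sweat proteins adsorb, or that salt, pH and wetting shift the impedance. Pooled-sweat calibration accounts for the average matrix, though not each person's. A threefold rise spans about half a log, roughly a sixth of your calibrated range on a logarithmic response, so these effects could blur individual results. To erase or mimic the group change, however, they would need to differ consistently between mornings across twenty resting people. Nothing here suggests that, and such a shift would tend to move all four similarly coated electrodes.

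The pool also contains some native cytokine. Unless you account for it, absolute concentrations will read low and the fold change may be distorted, but the direction will hold.

I would expect the devices to report higher interleukin 6 at the second visit, roughly 4 to 12 pg/mL on average with the pool's background accounted for. Interleukins 8 and 10 and TNF-α should scatter around unchanged levels.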